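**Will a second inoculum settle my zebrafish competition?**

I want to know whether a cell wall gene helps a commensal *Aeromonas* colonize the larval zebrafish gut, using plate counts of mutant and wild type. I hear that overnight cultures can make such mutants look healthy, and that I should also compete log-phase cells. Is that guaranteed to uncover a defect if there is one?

**Best answer:** No, it tests specifically for a defect hidden by inoculum phase. That masking happens with *Vibrio cholerae* in infant mice, where an envelope mutant can go from nearly normal with overnight cells to about 50-fold down with growing ones. In your fish, treat it as a possibility to rule out. Give separate groups 1:1 mixtures from each phase, divide output ratios by their own inputs, and compare by Mann-Whitney U test. A clearly lower log-phase index indicates masking. Run both groups before calling the gene unimportant.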